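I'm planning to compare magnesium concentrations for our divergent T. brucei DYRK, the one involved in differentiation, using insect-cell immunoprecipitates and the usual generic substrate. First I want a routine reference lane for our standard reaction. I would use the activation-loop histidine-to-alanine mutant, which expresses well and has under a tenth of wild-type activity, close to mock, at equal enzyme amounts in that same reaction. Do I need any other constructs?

Rejecting this control because of the kinase's reputation would cost you needless cloning. The trouble comes when a mutant is declared dead from its substitution or phenotype. This enzyme's β3 lysine mutant, for instance, looks like a knockout in parasites while keeping about half its activity in vitro.

Your histidine mutant's low activity is measured, and in the very reaction you will run. Load it at the same level as wild type, keep your standard ATP concentration and linear incubation time, and use it as your reference without making more constructs.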